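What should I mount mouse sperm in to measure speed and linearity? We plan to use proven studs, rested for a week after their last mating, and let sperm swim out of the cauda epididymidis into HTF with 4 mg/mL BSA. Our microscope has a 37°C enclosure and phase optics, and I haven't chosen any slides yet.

Cooling is the usual concern, but your enclosure takes care of that. The other question is whether the standard protection against sticking suits your particular cells, since anchored cells with beating tails pull tracking averages down. Ejaculated mouse sperm mostly attach to glass in spite of albumin, probably because gland secretions change their surface, and they need a tested nonadhesive chamber.

Your males have mated, but the sperm you collect will never have been ejaculated. Epididymal sperm in BSA are exactly what the standard method was developed for, and few of them stick. Use clean, uncoated glass slides and coverslips with spacers of about 100 µm, prewarm them, load the suspension and track normally.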